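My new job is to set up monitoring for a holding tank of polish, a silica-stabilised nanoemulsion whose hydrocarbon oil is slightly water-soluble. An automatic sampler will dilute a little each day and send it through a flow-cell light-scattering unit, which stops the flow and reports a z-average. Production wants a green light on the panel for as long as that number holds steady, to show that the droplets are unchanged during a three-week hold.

A green light wired up that quickly might stay on over a coarsening tank. I know that dodecane droplets stabilised by copolymer particles grow over weeks with hardly any drift in z-average, while polydispersity ends up about twice as high. I can't assume our polish does that, but neither can I assume it doesn't, and reading the same number daily won't tell me.

What I need first is the whole distribution. I'll draw replicate samples at filling and at three weeks, and put them through both the flow cell and an analytical centrifuge. Using the oil's density neglects the silica, which is acceptable for a before-and-after comparison. I'll plot the volume-weighted curves together, look for a shift, a large-droplet tail or a new peak, and compare standard deviations as well as means.

If the instruments agree, the panel can run on z-average and polydispersity together for three-week holds. If the spread or coarse fraction outgrows replicate scatter while the z-average sits still, I'll tell production that the polish is changing and base the holding time on centrifugation.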